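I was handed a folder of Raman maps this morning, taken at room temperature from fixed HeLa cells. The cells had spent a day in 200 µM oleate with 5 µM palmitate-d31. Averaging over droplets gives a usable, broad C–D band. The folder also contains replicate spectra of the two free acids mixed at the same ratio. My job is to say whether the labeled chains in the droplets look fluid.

These spectra arise as cells store labeled chains alongside whatever else they are fed, and packing sets the band shape. When palmitate dominates, droplets can become ordered in a way fatty acid mixtures fail to reproduce, and I would need DPPC-d62/DOPC phospholipid references. Here oleate outnumbers palmitate forty to one, so the label sits among unsaturated chains, and the liquid standard is appropriate. I'll crop to 2000–2300 cm⁻¹, subtract baselines, normalize and overlay. If the droplet band has a similar width and position, I'll report fluid chains.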